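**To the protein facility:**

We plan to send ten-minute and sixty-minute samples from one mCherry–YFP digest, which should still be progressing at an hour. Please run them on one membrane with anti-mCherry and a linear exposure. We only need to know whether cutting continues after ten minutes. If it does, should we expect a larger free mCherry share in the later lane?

**Reply:** Yes, although that share combines two species that may be detected unequally, which distorts absolute percentages. Free mCherry can be so under-detected, possibly during transfer, that cleavage looks several times lower than it is. Your blot may well be affected.

To reverse your answer, however, the bias would have to differ between lanes. Both contain the same fragment and the same parent, blotted together. Further cutting adds product and removes precursor, so the share rises even if the product is consistently faint. We will run the blot as requested, and you can read a clear increase as continued cleavage.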